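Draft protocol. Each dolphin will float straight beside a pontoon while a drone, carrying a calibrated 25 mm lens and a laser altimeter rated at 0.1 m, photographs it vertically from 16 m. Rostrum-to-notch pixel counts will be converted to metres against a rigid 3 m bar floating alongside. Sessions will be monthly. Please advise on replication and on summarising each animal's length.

Comments. A low hover can be costly when measured height sets the scale, since any height error is then divided by a small number. That is probably why laser-scaled lengths scatter two to three times more at 16 m than at 40–50 m. Your scale, however, comes from a bar at the animal's level in the same picture. The altimeter reading never enters the calculation, so 16 m can stand.

1. Begin with five separate hovers per animal.
2. From each, choose a sharp frame showing the whole bar and a straight dolphin.
3. Mark both, and calculate length frame by frame.
4. Report each month's mean and standard error.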